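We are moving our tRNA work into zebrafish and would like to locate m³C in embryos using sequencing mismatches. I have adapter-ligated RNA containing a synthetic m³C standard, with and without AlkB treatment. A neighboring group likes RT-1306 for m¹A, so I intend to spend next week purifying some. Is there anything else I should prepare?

Skip the purification for now and try ProtoScript II. Skill at m¹A need not transfer to m³C, which this M-MuLV enzyme traverses well while inserting plenty of wrong bases. Give it its own buffer, 1 mM dNTPs and 10 mM DTT for an hour at 42 °C, then 16 hours at 35 °C for tRNA. Look for C-to-T changes that AlkB erases. Its edge over RT-1306 is small and may depend on context and buffer, so judge it on your standard by dividing mutated read-through reads by everything reaching the site, including stops.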